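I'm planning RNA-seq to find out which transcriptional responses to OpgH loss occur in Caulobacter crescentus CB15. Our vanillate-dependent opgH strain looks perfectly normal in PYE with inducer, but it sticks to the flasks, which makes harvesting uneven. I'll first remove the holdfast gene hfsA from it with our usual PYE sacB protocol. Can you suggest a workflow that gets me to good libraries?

The step most likely to stall your project is the hfsA knockout. In a wild-type parent, PYE would be fine. Your parent is an OpgH depletion strain, and further engineering of that background can fail in PYE however normal its cultures look. The dilute medium may leave its envelope vulnerable during transformation and selection, though the mechanism remains uncertain.

Start a fresh culture in M2G with 0.5 mM vanillate at 30°C. Stay in that combination while you recover transformants, select integrants, grow them out, counterselect and patch. Colonies may need three to five days each round. Check about 24 plasmid-free candidates by PCR across the locus. Should the deletion be missing, review the media and induction before collecting further candidates. Then make sure the new strain still requires vanillate, which is necessary for survival in M2G too.

For the RNA work itself, you can return to PYE. Grow at least three independent induced cultures, wash them, and divide each between flasks with and without vanillate. Harvest pairs early and again near five hours, when bulges should appear.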